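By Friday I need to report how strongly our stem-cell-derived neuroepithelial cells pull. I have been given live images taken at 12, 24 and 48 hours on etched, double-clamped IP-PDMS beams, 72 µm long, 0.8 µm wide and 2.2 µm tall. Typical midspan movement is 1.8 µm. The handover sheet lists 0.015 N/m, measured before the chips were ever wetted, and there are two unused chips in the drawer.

Straight multiplication gives 27 nN, which bothers me, since neural cells usually manage around 5 to 10. Liquid alone can leave these beams with a sixth of their dry stiffness. I will pencil in 4.5 nN, marked provisional because our etch may give a different ratio.

Tomorrow I will stand a spare chip on edge in liquid and probe across the beam's width with a calibrated tipless lever, k_c about 0.003 N/m. The slope on rigid substrate divided by the midspan slope gives S, and k = k_c/[(S − 1)cos²θ], with θ the lever's tilt. I must reach 1.8 µm, or I am merely assuming linearity. One k should serve all three time points, since warm medium changes little over two days, but I will verify that.

If k lands three to eight times above predictions that lack prestress, I need not blame my dimensions. Those models get no say, even as large-deflection corrections. I will report k times deflection for singly loaded beams that spring back.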